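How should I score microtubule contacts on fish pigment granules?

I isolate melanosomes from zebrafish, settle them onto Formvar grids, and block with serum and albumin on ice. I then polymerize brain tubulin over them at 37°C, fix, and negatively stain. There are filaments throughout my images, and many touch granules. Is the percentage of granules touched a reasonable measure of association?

It can be, once you show that the support is not collecting the filaments. Formvar that was blocked only on ice may hold microtubules at 37°C even without a sample, so your granules could simply be lying in their path.

Repeat the experiment with an extra step between the cold blocks and tubulin: 15 minutes at 37°C on 10% goat serum containing 1:100 protease inhibitors, followed by a quick rinse. The suspected cause is that sticky sites emerge on warming, and preheating in buffer alone would leave them available.

The evidence is mostly qualitative and comes from postsynaptic density assays, so verify it in your setup. Count microtubules in random fields of granule-free grids with no blocking, cold blocking, and cold plus warm blocking. The unblocked grids confirm assembly. The fully blocked ones should be practically bare, and if they are not, try a longer warm block.

Report your new percentage beside that for granule-sized latex beads treated identically. An excess supports association without telling you whether granules caught or nucleated the microtubules.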